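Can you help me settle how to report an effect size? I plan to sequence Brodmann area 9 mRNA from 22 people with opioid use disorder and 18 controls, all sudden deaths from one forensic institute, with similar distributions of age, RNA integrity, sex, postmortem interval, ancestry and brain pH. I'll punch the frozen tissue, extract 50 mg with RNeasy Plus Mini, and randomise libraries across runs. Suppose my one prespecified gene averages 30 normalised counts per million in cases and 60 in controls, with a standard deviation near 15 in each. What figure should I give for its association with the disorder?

Let's start with what separates our groups besides the diagnosis. Postmortem delay, acidity and RNA degradation can all shift transcript levels, but here their distributions are similar, all deaths were sudden, and libraries are randomised. Our gap is 30 counts per million, or two standard deviations. Even a covariate correlating with expression at 0.5 would need a roughly four standard deviation imbalance to produce that, so residual differences should barely move the estimate.

Next we can ask whether extraction errors cancel. Fifty milligrams exceeds the kit's usual 30 mg limit, and brain is fatty, so we should split each lysate across columns. Overloading would mainly reduce yield and purity in both groups, though, and gives us no reason to expect one transcript to halve only in cases.

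Finally, our cases may more often have died with opioids on board. That could contribute substantially for a rapidly responding gene, so toxicology matters for interpreting the cause. It does not invalidate an association with the disorder in these decedents.

So we report a case-to-control ratio of 0.50, meaning 50% lower expression or a log2 fold change of −1.0. The standard error of the difference is 15 × √(1/22 + 1/18), about 4.8, giving a difference of −30 counts per million with a 95% interval of roughly −40 to −20. The ratio's interval is roughly 0.39 to 0.64, and Cohen's d is about −2. We should expect the covariate-adjusted estimate to be close, and describe it as an association in bulk area 9 tissue.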